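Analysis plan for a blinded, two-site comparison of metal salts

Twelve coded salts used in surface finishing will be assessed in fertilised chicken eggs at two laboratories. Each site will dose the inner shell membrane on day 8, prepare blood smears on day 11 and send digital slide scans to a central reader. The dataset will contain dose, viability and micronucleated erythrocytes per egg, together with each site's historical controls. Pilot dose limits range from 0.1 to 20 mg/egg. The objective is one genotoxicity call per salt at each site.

Any salt that is strongly toxic below 1 mg/egg without raising micronuclei will be retested with a single day-9 application before being called negative. Day-8 embryos can die at doses too low to reveal genotoxicity, so both sites could agree and both be wrong. Later treatment may permit about two to ten times the dose.

1. Each site will repeat range-finding on day 9, extending past ten times its day-8 limit where soluble. This step is essential, as the benefit comes from reaching higher doses. The new maximum must leave at least 40% viability and cannot exceed 100 mg/egg.
2. At least three doses up to that maximum will be run with solvent and positive controls. Up to 18 eggs will be assigned to toxic levels.
3. Blood will still be drawn on day 11. The reader will score 1,000 erythrocytes from each of six viable eggs per group.
4. Each count x will be converted to √x + √(x+1) before averaging, with historical data on the same scale.
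5. A run will be valid if the solvent mean is no more than two standard deviations above its historical mean, and the positive control is no more than two below its own.
6. A response will be flagged if a treated mean exceeds the historical solvent mean plus four standard deviations, or a one-sided umbrella Williams test gives P < 0.05. A positive call also requires an increase beyond the historical range that is dose-dependent or reproducible.

Dosing on three consecutive days will not be used, because it has no established detection advantage. Clear day-8 positives will stand. Salts producing neither toxicity nor micronuclei will require analytical proof of exposure.

Because few compounds underpin the day-9 schedule, day 8 remains the starting point. Both dose limits will be tabulated to show whether each retest achieved a higher dose.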